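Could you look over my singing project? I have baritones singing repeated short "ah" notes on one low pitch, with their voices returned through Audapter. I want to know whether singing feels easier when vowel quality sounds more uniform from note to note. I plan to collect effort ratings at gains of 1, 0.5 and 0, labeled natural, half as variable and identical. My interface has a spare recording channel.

Use that channel to record the headphone feed before choosing gains or labels. The shifter makes errors of its own, so your "identical" notes might retain roughly half their deviation. That expectation comes from limited evidence on speech and needs checking in song.

Pilot gain 0 and measure both signals' mid-note formants with a separate offline tracker. For each singer, compute mean heard distance from the baseline median over mean sung distance, in cents. If this is near 0.5, gain 0 is your half condition, and you have no identical condition. Analyze effort against the measured ratios.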